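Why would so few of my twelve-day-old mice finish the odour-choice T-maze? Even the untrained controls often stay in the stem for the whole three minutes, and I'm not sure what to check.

My best bet is that the maze is too unfamiliar. At twelve days, pups usually still have closed eyes and depend on smell and touch, and being alone on a clean surface with no nest odour can stop them moving. Try a thin layer of bedding throughout the stem and both arms, under mesh if needed, starting with 30 cc of soiled bedding from the litter's own cage per 100 cc of clean. Spread it evenly so that it favours neither side, and lay a new portion of the same mixture for each pup. Home odour could compete with your test odours, so pilot the amount and then fix it for all groups. If nest odour is one of the choices, treat the bedding as an experimental variable.

Cold is the next suspect, since bare plastic chills a pup quickly. Measure the floor itself and aim for about 30 °C throughout. Hold littermates together in nest material at 32 to 34 °C, and keep separation short and consistent.

The maze may also ask too much of them. An adult stem is a long walk, and the odours may not reach the start. Shorten it to about 10 cm, dim the lights and place each pup facing the junction. If pups advance and then recoil, dilute the odorants, as strong ones can repel even untrained animals.

To separate these, film a few spare pups per condition on a warmed floor, with either clean bedding or the home mixture and no test odours. If only those on the mixture move, unfamiliarity is your answer. If both groups now move, restore the odorants: continued movement implicates cold, while renewed stalling implicates the odours. Pups that pivot and crawl without arriving need a shorter stem. Finally, put nest material in just one arm as a positive control, since most healthy pups should find it.

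If completion stays poor, switch to a two-odour preference test in a small box with a mesh floor. Start the pup on a 2 cm neutral strip and score time over each side in three to five one-minute trials, alternating its starting direction. This needs very little walking. Either way, report failures to choose separately from wrong choices, and sample several litters.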